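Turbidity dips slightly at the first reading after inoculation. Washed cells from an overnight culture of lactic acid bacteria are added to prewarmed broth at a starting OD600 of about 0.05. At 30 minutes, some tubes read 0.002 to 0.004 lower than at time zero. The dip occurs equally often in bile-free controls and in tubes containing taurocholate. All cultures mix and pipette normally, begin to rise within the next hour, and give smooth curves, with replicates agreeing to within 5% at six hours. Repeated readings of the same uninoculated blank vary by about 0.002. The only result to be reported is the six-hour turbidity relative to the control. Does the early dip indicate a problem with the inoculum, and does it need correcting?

No, the dip does not indicate an inoculum problem, and it needs no correction. A fall of 0.002 to 0.004 is only one to two times the variation in your blank, and a difference between two readings carries the noise of both. Washed overnight cells normally have a short lag, so there is little growth at 30 minutes to hide that scatter. Slight settling or cells adjusting to fresh medium may also contribute.

The dip is equally common without taurocholate, so it gives no sign of bile injury. Prompt growth, smooth curves and replicates within 5% all show that the inoculum is performing well.

Keep the early readings as recorded, and report the blank-subtracted six-hour OD as a percentage of the matching control, as planned.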